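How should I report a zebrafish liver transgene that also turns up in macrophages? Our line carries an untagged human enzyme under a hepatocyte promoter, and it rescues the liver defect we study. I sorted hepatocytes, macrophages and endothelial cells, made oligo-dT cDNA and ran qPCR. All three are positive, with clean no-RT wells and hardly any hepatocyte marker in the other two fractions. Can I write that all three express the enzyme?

**Best answer:** Not yet. Oligo-dT also copies polyadenylated antisense RNA, which yields an identical amplicon. This is a possible, unproven reason why RIP-mOVA mice have Ova-positive thymic dendritic cells, while RIP-OVAhi, with the same promoter, gives thymic signal only in mature medullary epithelium. Neither promoter nor rescue settles your line's pattern.

Reverse-transcribe each fraction separately with the reverse primer (sense, S), the forward primer (antisense, A) and no primer (background). Switch to tagged primers if background is substantial. Using standard curves, report background-subtracted S and S/(S+A), then confirm by in situ hybridization for sense RNA.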